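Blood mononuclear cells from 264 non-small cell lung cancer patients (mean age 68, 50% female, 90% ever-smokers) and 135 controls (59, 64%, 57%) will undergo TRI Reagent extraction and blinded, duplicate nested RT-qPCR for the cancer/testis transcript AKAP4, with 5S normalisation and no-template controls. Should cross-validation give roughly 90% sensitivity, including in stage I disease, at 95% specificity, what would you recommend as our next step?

I would lock the assay and its threshold, then validate it blind in an independent, prospective cohort of the people who would actually be tested, such as older smokers undergoing CT screening, including those with benign nodules.

The patients are older, more often male and more often smokers than the controls, which raises the question of whether AKAP4 merely tracks those differences. The numbers make that very unlikely. About 77 controls have smoked, yet 95% specificity allows only about seven positive controls. Even if all seven were smokers, only 9% of smoking controls would be positive, against 90% of patients. The same argument applies to sex, and a nine-year difference in mean age should leave far too much overlap to produce such separation.

The result would therefore justify validation. That study should establish accuracy and predictive value in practice: at an illustrative 1% prevalence, only about 15% of positives would have cancer, so helping to assess CT-detected nodules is the most promising first use.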